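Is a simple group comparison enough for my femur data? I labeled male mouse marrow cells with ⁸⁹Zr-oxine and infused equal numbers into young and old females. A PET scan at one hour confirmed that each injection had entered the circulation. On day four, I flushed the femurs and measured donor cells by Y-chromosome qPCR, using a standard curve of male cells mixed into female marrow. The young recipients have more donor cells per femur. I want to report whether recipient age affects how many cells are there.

Yes, you can compare those groups in the usual way.

The concern with this label arises when radioactivity stands in for cell number. Dying cells release ⁸⁹Zr, which circulates and collects in the skeleton over days, inflating both blood and bone readings. For that kind of measurement, you would give deferoxamine from 30 minutes before the cells until the last scan, so that most of the escaped metal is excreted.

Your femur values, however, come from donor DNA. Zirconium deposited in bone contains no Y chromosome and cannot add to that count. The early scan only confirmed delivery, so you have no reason to repeat the experiment with a chelator.

Read each sample's donor fraction from your standard curve, checking that it falls within the validated range. Multiply by the total nucleated cells recovered from that femur. Average the two femurs if you collected both, and treat each mouse as one observation. Then report the difference between young and old recipients with a confidence interval, describing it as donor cells recovered on day four.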